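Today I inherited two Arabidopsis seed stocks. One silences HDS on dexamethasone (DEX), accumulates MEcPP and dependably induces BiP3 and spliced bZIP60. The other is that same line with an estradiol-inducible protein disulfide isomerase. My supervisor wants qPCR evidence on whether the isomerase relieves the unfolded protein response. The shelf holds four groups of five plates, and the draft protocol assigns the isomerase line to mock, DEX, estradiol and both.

Suppose the markers fell with both inducers. I could not credit the isomerase, because estradiol can suppress this response in plants with no XVE construct. Good silencing, unchanged MEcPP and a strong isomerase band would not expose the mistake.

The parent on both inducers therefore needs shelf space in this first run. Since DEX induction is established, the unstressed groups can wait, although I lose induction over baseline and any effect without stress. Everything gets DEX. Groups 1 and 2 are the parent with vehicle and estradiol, and groups 3 and 4 are the isomerase line treated likewise.

I will add estradiol after germination to avoid stunting, using the lowest dose and shortest exposure that reliably induce the protein.

From group means of y = Ct(reference) − Ct(marker), I will estimate (y4 − y3) − (y2 − y1), with its confidence interval from the two-way ANOVA interaction. Equal drops would give no evidence of relief. I will also confirm comparable silencing and compare groups 1 and 3 for leakiness or insertion effects.

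The suppression is thinly documented, so y2 − y1 is my own check. If estradiol nearly erases the response, I will move to independent constitutive lines.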